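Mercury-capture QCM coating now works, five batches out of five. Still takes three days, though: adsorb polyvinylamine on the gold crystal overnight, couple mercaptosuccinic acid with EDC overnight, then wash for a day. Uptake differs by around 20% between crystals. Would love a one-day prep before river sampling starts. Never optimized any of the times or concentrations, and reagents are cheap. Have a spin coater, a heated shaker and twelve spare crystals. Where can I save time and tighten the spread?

One day looks realistic. Polyvinylamine adsorption is largely finished within an hour, and EDC does most of its work in the first two, so both overnights can probably go. I'd start here:

1. Clean every crystal identically, with 10 minutes of UV-ozone if available, then water and ethanol. Coat immediately, since variable gold cleanliness is a common source of spread.

2. Adsorb polyvinylamine at 1 mg/mL for 45 minutes at 25 °C with gentle shaking, then rinse. Keep your current pH and salt, but control them closely because they set the adsorbed amount.

3. Couple for two hours with about 20 mM mercaptosuccinic acid, 20 mM EDC and 20 mM NHS in degassed 0.1 M MES at pH 5.5. Adjust the pH after dissolving the acid, add fresh EDC last, and replace the mixture halfway. Skip heating, which speeds hydrolysis and thiol oxidation. Don't push the thiol concentration higher to save time, since an excess may bind the gold and displace a thin adsorbed polymer.

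4. Wash on the shaker with three 10-minute changes of 0.5 M NaCl, then three of water. Salt displaces electrostatically held reagent much faster than water does. Finish in the QCM, stopping when drift matches your old crystals.

Use three spares for the old method and three for this one, sharing stock solutions. Record dry frequencies when bare, after polymer and after coupling. Displacement is uncertain with polyvinylamine, but coupling should add mass, so lower the thiol concentration if mass falls. If uptake tracks polymer mass, work on cleaning and adsorption. If polymer mass agrees and survives coupling but uptake varies, try four hours of coupling, or 1 mM TCEP for 15 minutes to recover oxidized thiols, rinsing well afterwards. Spend three more crystals on that adjustment and the last three repeating the winner on another day.

Spin coating is the fallback if polymer loading stays uneven. Try 0.1% at 3000 rpm for 60 seconds, then check how much survives washing.

Before switching, compare mercury uptake in spiked, filtered river water. Exposed gold also takes up mercury, so judge the coating by its mass as well as its response.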